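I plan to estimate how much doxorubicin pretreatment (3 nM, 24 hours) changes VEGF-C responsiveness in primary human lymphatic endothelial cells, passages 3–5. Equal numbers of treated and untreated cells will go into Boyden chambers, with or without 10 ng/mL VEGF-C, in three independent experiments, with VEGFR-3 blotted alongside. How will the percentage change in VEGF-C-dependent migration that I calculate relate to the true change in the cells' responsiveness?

I first wonder whether I would be counting damage as lost responsiveness. Doxorubicin at 3 nM for a day is a mild exposure, more likely to slow division than to kill many cells. Loading equal viable numbers removes the growth difference, and a Boyden run of a few hours leaves little time for another. A sizeable error would need substantial death or failed attachment during that run, which seems unlikely.

Could the cells simply move less in general? That would shrink the VEGF-C increment even with intact signalling, but my wells without VEGF-C would reveal it. Saturation could hide a change, although 10 ng/mL is a modest dose and is unlikely to be on the plateau.

So I expect the calculated percentage to track the true change in migratory response at this dose, without a large systematic bias. I would subtract each group's own baseline and calculate 100 × (treated increment / untreated increment − 1) for each experiment. If basal migration shifts, I would also report fold stimulation to separate general motility from the VEGF-C response. The VEGFR-3 blot can support a mechanism, but its percentage change need not match.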